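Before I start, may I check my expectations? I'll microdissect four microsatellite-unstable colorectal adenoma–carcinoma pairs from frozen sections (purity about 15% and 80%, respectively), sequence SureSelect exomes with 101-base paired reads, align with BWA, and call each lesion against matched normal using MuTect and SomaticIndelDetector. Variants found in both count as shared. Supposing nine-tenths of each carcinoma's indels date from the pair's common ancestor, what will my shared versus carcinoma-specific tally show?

I'll follow a shared indel through the steps. Freezing avoids formalin damage, and embedding medium and a light stain should do little to the DNA. Microdissection, though, leaves my adenoma about 85% normal cells. A clonal heterozygous indel in a diploid region will therefore occupy about 7.5% of its reads, against 40% in the carcinoma.

SureSelect baits should tolerate one- or two-base changes, but library PCR also slips in the mononucleotide repeats where these indels concentrate. That adds stutter to both lesion and normal, which in longer repeats can rival a 7.5% signal. BWA loses some further support when a gap falls near a read end. The carcinoma has signal to spare, whereas the adenoma would have only about seven supporting reads at 100-fold depth before these losses.

Then I reach the callers. MuTect is built for low-fraction substitutions and should recover many at 7.5% with good depth, but it does not call indels. SomaticIndelDetector uses hard thresholds, with a default minimum tumour indel fraction of about 0.3. Most carcinoma indels can clear that, but the adenoma would need roughly 60% purity to reach it. Even a relaxed 10% cutoff would miss most, and deeper sequencing would not raise the fraction. Intersecting the lists then turns each missed adenoma call into a carcinoma-specific mutation.

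So I expect the tally to show nearly all carcinoma indels as carcinoma-specific and very few as shared, despite 90% being ancestral. Substitutions will look considerably more shared, falsely suggesting a burst of indels during progression. I would instead genotype every carcinoma indel directly in the adenoma reads, testing against stutter at that locus in the normal and labelling underpowered sites indeterminate. For long repeats, I would use purer adenoma material or deep targeted sequencing with molecular barcodes.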